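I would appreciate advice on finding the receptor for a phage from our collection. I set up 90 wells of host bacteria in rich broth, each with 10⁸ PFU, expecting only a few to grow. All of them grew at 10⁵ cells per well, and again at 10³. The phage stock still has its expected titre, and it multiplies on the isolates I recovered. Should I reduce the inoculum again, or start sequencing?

Your survivors still support the phage, even after a hundredfold cut in inoculum. Too many cells per well would give you resistant survivors. This pattern suggests that the parent escapes killing, perhaps because it displays little receptor in rich broth. Neither further dilution nor sequencing would fix that.

Put the next day into comparing media. Grow the parent from 10⁵ CFU/mL for 24 hours, with and without phage at a multiplicity of 1, in your broth and in suitable defined media. MOPS with 20 mM acetate, calcium and iron is one candidate. Calculate infected curve area over control area, and take a medium that gives a small value and visibly clears.

Repeat your plate there, adjusting the inoculum until 20–80 wells stay clear. Stay in that medium from preculture to final validation, or you may be unable to tell mutant from parent.

This has been shown for few phages, and not consistently across laboratories. Before sequencing, test that your new isolates grow where the parent dies.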